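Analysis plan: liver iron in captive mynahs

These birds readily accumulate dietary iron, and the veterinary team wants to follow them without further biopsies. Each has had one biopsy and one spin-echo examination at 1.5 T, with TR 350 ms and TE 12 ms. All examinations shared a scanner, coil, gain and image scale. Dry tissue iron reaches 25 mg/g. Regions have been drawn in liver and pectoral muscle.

We will regress ln(biopsy iron) on mean liver signal, undivided and untransformed, and exponentiate fitted values to obtain concentrations. A liver/muscle ratio would carry muscle fluctuations into every estimate while correcting scaling differences that our protocol already keeps small. That trade is especially likely to be poor with short TR and iron under about 34 mg/g.

Because this expectation rests on limited evidence from another species, we will compare both predictors' percentage errors, withholding each bird in turn. The liver-only equation will apply solely to the present hardware and settings.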